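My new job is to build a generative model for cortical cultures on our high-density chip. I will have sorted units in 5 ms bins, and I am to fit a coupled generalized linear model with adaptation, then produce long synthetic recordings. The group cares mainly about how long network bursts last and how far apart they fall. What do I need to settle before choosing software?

I would normally reach for a Poisson simulator, but that treats count noise as incidental when every draw feeds back into the network. In saturating models of unsorted spikes from a bursting cortical culture, negative-binomial noise breaks bursts off. Keep the parameters and go Poisson, and bursts come often and drag on. Refit under Poisson, and they hardly come at all.

So I will start with negative-binomial counts in both the likelihood and the generator, giving variance λ + λ²/r for mean λ. I will keep saturation, preset r near the count dividing quiet from bursting in my own bins, and assess free runs.

Sorted units and 5 ms bins take me outside where the effect is known. If λ stays well below r even during bursts, Poisson will be a close approximation. Should I need it, I will run the same fit under both samplers with several seeds and one burst detector, and see whether durations and intervals shift beyond the seed scatter.

I will choose software that lets me save the sampler and r with the weights.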